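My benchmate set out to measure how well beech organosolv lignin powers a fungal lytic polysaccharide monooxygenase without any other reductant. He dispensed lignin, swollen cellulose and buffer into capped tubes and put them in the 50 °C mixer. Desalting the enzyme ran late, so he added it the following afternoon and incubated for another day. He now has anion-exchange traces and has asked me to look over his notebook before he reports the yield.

The entry that matters most is the late enzyme addition. He reasonably assumed that a capped tube loses nothing, and might even gain dissolved phenolics, which are thought to ferry electrons to the enzyme. However, lignin and cellulose kept warm together for a day can yield less oxidized sugar than a fresh mixture. Nobody has established which of the two changes. His figure may therefore understate what this lignin can do.

I recommended a repeat in which everything goes in together. He should finish desalting first, with his weighed lignin waiting as dry powder. If the enzyme is late again, the whole setup moves to another day. He should also resist rinsing and reusing leftover slurry, because the washed solid seems unable to replace its electron carriers readily and is likely to give mere traces.

Once ready, he should mix buffer, lignin at 10 mg/mL, phosphoric acid swollen cellulose at 2% w/v and enzyme at 25 mg per gram of cellulose. Every tube needs the same brief gap between wetting and enzyme, and nothing should be decanted. The tubes then shake for 24 hours at pH 5 and 50 °C, provided his enzyme tolerates that.

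Alongside them belong a blank without enzyme, a blank without donor and a reference containing 1 mM ascorbate. When he compares oxidized sugar peaks, a larger signal and a few extra peaks with ascorbate will be normal.

I also told him that this advice has a small evidence base and that experience elsewhere is mixed. He can settle it for beech lignin by running replicate delayed tubes beside the fresh ones, each for 24 hours after enzyme addition. After subtracting blanks, he should divide the delayed area by the fresh area. His original schedule is defensible only if the answer is close to one or higher.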